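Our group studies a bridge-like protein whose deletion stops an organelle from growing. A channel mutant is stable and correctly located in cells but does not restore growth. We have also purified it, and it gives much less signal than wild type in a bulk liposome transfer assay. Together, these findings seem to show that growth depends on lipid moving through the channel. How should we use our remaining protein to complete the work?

Spend it on finding out whether the mutant can still hold two membranes together. A weak tether could explain both findings, since it would reduce bulk transfer and might prevent growth while still reaching its usual location. Such defects have been noted for ATG2A mutants in vitro, but their size, generality and cellular importance are unknown.

Immobilise one membrane population on beads, add fluorescent liposomes, and compare capture across a dilution series of mutant and wild type. A single high dose could make them look alike through saturation. Measure capture without protein as well, particularly if you use native vesicles, which can stick to liposomes unaided. Keep lipid composition, vesicle size and binding partners identical to those in your transfer assay.

Equal capture, together with the lost transfer and failed rescue, would support your interpretation without a tethering caveat. Reduced capture would leave either activity as the possible cause. You could then conclude that the protein is required and that these residues matter beyond targeting.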